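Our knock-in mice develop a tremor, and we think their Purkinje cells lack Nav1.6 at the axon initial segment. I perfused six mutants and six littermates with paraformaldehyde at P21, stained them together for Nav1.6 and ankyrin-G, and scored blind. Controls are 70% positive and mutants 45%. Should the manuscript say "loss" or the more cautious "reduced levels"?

Neither is justified yet. With glyoxal and a better antibody, both genotypes may prove almost entirely positive. Shared processing and blinding cannot prevent poor detection from affecting mutants more.

1. Perfuse new littermates with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0). Postfix overnight.
2. Give them one night each in 10% and 30% sucrose, freeze the cerebella in OCT, and section at 20 µm.
3. Rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Apply anti-Kv1.2 and your best piloted Nav1.6 antibody overnight at room temperature. Add secondaries for two hours, with three ten-minute washes before and after.
5. Identify segments by their Kv1.2-positive pinceaux, checking that mutants have them. Granule layer ankyrin-G makes your present landmark confusing.
6. Calculate each animal's percentage of identified segments containing Nav1.6. Compare only when controls approach 100%.

Glyoxal's separate contribution is uncertain. To isolate it, compare fixatives with the same antibody and landmark.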